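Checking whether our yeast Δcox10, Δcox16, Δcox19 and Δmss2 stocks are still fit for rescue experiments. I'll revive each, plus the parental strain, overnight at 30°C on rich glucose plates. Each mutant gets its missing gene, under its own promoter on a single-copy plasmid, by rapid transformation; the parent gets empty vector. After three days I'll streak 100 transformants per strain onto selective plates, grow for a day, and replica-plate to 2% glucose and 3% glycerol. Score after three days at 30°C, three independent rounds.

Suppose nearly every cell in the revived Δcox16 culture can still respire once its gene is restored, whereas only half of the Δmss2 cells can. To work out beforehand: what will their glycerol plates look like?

Growth on glycerol needs both the restored nuclear gene and functional mitochondrial DNA. Each transformant descends from one cell, and a plasmid cannot replace a mitochondrial genome that cell has lost. Glucose supports growth either way, so the patches sample how many cells were rescuable, assuming both kinds transform about equally well.

Could transformation itself create the failures? Lithium acetate and heat shock may produce some petites, but roughly a few percent at most, far short of half. Both mutants get the same treatment, and the empty-vector parent will show that background, so it won't change the reading.

The Δcox16 glycerol plates should therefore be almost full, with roughly 95 to 100 patches growing, much like the parent. The Δmss2 plates should show about 50 growing patches, typically 40 to 60 per round from sampling alone, with the rest blank or just a faint replica imprint. Essentially all patches will grow on glucose. The Δcox16 stock is fit to use, while Δmss2 should be restocked from a single colony confirmed to be rescuable.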